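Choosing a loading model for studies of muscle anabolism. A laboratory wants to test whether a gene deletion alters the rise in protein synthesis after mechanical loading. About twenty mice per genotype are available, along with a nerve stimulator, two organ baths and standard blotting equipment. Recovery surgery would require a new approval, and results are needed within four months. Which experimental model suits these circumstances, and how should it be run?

I would use unilateral sciatic nerve stimulation under terminal anesthesia, with the opposite leg as the control, and measure synthesis by puromycin blotting. This preserves the blood supply and uses equipment you have. Confirm first that your approval covers the non-recovery procedure and puromycin injection.

Use age- and sex-matched littermates, with food removed for about four hours. Under isoflurane, hold body temperature at 37 °C, expose both nerves and stimulate one at 100 Hz, just above the voltage giving maximal contraction. Give ten sets of six 3-second contractions, with 10 seconds between contractions and a minute between sets. The stronger calf muscles force the tibialis anterior to lengthen as it contracts, making it the best muscle to analyze.

Keep the mice anesthetized and hydrated for three to four hours afterward, since synthesis can be suppressed immediately after contractions. Inject puromycin at 0.04 µmol/g intraperitoneally, and freeze both muscles exactly 30 minutes later. Normalize whole-lane signal to total protein, and also blot for phosphorylated and total p70S6K. Use an Fc-specific IgG2a secondary with the 12D10 antibody to reduce background from endogenous mouse IgG.

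Spend the first month establishing the response in four to six wild types, including one without puromycin. Then run 12 to 14 per genotype, balancing genotypes across days and gels, and test the genotype by loading interaction with mouse as a random effect. Record force if you can, because a weaker knockout receives a smaller stimulus.

If terminal procedures are not covered, use the baths to compare resting extensor digitorum longus muscles with partners stretched intermittently by 15% for 90 minutes. Use oxygenated high-glucose DMEM, and add 1 µM puromycin for the final 30 minutes. In Krebs buffer, even with glucose and amino acids, stretch can activate p70S6K without detectably raising synthesis, so confirm in wild types that labeling itself rises. Synergist ablation is better for studying long-term growth, though its approval could consume your four months.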